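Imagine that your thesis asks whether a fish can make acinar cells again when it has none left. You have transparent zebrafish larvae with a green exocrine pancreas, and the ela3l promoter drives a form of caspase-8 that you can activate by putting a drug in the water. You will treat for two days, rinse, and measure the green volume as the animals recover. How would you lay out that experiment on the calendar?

Most of us would start at five days post fertilization, when the pancreas is easy to see, and that choice leaves about five percent of the acinar tissue alive. Five percent sounds small until your examiner asks whether the new pancreas simply grew from it. You would have no way to answer.

Now start at seven days, with the same drug for the same time. Virtually nothing is left. Why should two days matter? Probably because the younger organ is still proliferating quickly, and its immature cells switch on the transgene only after you have rinsed the drug away.

When you measure the loss, remember that the tissue keeps clearing after the rinse. Take that reading two to four days later, and divide the green volume by the volume in controls of the same age. Use a nuclear reporter if you can, because bright debris looks a lot like cells.

So write this on your calendar: 5 µM AP20187 goes in on day seven and comes out on day nine.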